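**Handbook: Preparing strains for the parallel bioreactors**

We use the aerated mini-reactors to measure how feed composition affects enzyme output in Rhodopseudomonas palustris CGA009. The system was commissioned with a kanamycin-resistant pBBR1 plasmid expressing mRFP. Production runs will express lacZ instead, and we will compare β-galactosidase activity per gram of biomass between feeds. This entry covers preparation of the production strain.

The usual practice is to reuse the commissioning antibiotic, but kanamycin's success with pBBR1 and mRFP may not transfer. With lacZ, or an RSF1010 origin, much of the biomass can lack plasmid.

1. Default to a gentamicin marker at 300 µg/mL, because maintenance depends less on the construct.
2. Time wild-type arrest under reactor conditions, then incubate drug-free plates for ten days, because stalled cells may recover. Favor rapid, permanent arrest.
3. Measure the production strain's marker-to-dxs ratio by qPCR of total DNA, because growth does not prove carriage. Reject values below one.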